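Whatever we disable tends to keep a little activity, and a responsive system can make that little count.

Bacteria carrying a hyperactive DNA-moving enzyme can die out even with its gene switched off. Probably a trickle of enzyme damages their plasmid or chromosome, and small losses compound over generations.

Likewise, changing two residues in a motif that grips autophagy proteins can break one partnership while sparing most others, possibly through neighbouring contacts. The protein still works, so binding seems unnecessary. Both supposed zeros are probably only reductions.

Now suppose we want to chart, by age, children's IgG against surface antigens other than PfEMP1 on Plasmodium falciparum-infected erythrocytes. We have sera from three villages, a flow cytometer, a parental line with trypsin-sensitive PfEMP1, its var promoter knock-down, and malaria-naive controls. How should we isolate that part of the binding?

A knock-down is another reduction, and its remnant can pass for something else. Here the promoter is the imperfect switch, and plentiful antibody reveals what escapes. About half the binding to these cells probably targets leftover PfEMP1, so our age curves would sit too high.

Use a matched knockout of the trafficking protein SBP1, or treat the knock-down with 10 µg/mL TPCK-trypsin for 15 minutes at 37 °C, then add inhibitor and wash. Dose provides the selectivity: RIFINs, among the antigens we want, reportedly survive this but are cleaved at 1 mg/mL. Plot background-corrected binding to those cells against age.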